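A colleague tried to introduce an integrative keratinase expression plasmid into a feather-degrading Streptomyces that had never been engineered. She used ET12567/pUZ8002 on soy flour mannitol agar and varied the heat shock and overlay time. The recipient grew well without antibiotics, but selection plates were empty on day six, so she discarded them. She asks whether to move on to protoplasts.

That would be premature, because every attempt shared one agar, which alone can prevent recovery of exconjugants. She should repeat on that medium beside casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7), both with 10 mM MgCl₂. The benefit isn't assured for every isolate. She should also test the methylating donor S17-1, which may multiply yields tenfold. Plates deserve ten days or more, and glossy, sporeless colonies may be exconjugants, so they need selective restreaking without added magnesium or calcium.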